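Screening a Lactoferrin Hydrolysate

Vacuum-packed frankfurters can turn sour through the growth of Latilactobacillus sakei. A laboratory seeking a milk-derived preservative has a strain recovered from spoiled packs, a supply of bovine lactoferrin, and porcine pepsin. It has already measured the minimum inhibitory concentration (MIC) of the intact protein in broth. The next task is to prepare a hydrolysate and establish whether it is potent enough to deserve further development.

The result can depend heavily on how digestion is ended. The conventional treatment, 80 °C for 15 minutes, can leave only about a twentieth of the potency retained when pepsin is inactivated with alkali. Heating is often defended on the grounds that lactoferricin survives it. A crude hydrolysate, however, may contain little lactoferricin and depend on larger fragments or combinations of peptides. These might unfold or aggregate when heated, although that explanation remains unconfirmed.

1. Incubate a 5% (w/v) lactoferrin solution at pH 3.0 and 37 °C for four hours with 3 mg of pepsin per 100 mg of protein.
2. End digestion by gradually mixing in 1 M NaOH until the pH remains at 8.0. This would not stop trypsin or chymotrypsin, which require a suitable inhibitor.
3. Lyophilise and assay the entire hydrolysate first. Ultrafiltered fractions can be far weaker or inactive.
4. Determine the MIC in terms of starting protein, with intact lactoferrin and an enzyme blank of equal salt content in the same run. Define inhibition identically throughout, remembering that complete suppression may take more material than 50% suppression.
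5. Examine the digest by SDS-PAGE. Residual lactoferrin is antibacterial, and the intact protein may equal or surpass its hydrolysate.

The size of the heat penalty is poorly established and should be measured locally. Before step 2, withdraw half the digest and heat it conventionally, then adjust both portions to the same pH and salt. A heated MIC at least four times the unheated value, across independent digests, points to real damage. A single twofold step is ordinary assay variation. Replicating heated samples alone reveals nothing about the loss, because every sample shares it.

Finally, verify a promising hydrolysate against other relevant spoilers, which may be much less sensitive, and in the frankfurters themselves, with any cooking that follows addition.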